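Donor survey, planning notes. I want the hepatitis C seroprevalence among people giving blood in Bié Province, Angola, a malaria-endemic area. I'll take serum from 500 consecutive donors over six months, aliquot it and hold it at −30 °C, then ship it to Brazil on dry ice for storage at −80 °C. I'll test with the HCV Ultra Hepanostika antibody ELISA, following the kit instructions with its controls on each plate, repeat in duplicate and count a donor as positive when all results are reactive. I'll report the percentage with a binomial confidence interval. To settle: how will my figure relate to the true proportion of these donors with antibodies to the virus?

My figure will count everyone whose serum repeatedly reacts in one ELISA, so I need to think about what else could make it react. In malaria-endemic African populations, chronic or repeated parasitic infections often bring high immunoglobulin levels and broadly reactive antibodies, which can bind nonspecifically in hepatitis C screening assays. I can't assume that the specificity quoted for the kit carries over to these donors.

Would my repeats protect me? They remove pipetting and washing accidents, but a cross-reacting antibody is present in every aliquot and will react each time. The kit controls only tell me that the plate worked.

The size of the error depends on how rare true positives are. As a rough illustration, if 1% of donors have real antibodies, I expect five among 500. A specificity of 99.8% would add only one false positive, but 97% would add about fifteen, giving me 4%. Even 99% would double my estimate. False reactivity of one to several percent is plausible here, so it could easily match or exceed the true signal.

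Could losses offset it? IgG keeps well at −30 °C and on dry ice, and the assay should miss few established antibody responses. Missing even 5% of a handful of positives would cost me less than one donor.

I therefore expect my figure to overestimate the true seroprevalence, possibly severalfold, and the binomial interval will not account for that bias. I can't establish its exact size without confirmation, so I'll test every repeatedly reactive sample with an immunoblot and report screen-reactive, confirmed and indeterminate proportions separately. RNA testing on an unthawed aliquot would identify current infection, but a negative result would not distinguish false reactivity from cleared infection. The confirmed antibody proportion is the one I'll report as seroprevalence.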